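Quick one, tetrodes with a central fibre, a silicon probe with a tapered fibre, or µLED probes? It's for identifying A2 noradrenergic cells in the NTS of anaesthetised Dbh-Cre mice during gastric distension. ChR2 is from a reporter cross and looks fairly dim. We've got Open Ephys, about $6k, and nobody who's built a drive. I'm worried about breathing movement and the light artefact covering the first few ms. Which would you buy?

I'd buy the silicon probe and fibre. Acute recordings need only a manipulator, and closely spaced sites let you follow units as the brainstem moves. Get two 32-channel probes with sites about 20 to 25 µm apart. Allow roughly $1,000 to $1,500 each, leaving the rest for a headstage, fibres and a 473 nm laser, and get quotes first.

A2 is shallow and compact, so choose a short emitting length on the taper. A plain 100 µm fibre just above the surface is a good, cheaper substitute. Tetrodes make sense if breakage costs dominate and someone can teach you. I'd skip µLEDs, whose low output suits dim expression poorly and whose artefacts can be awkward, unless you need very local stimulation.

For the artefact, angle the light away from the sites, ramp pulse edges over about 1 ms, and record the same pulses post mortem for a subtraction template. Weakly expressing cells will often fire after it anyway. Start with 5 to 10 ms pulses at 1 to 2 Hz and 2 to 10 mW. Require reliable, low-jitter spikes matching the spontaneous waveform.

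Movement is the bigger threat. Flex the head, keep the opening small, cover it with warm agar, advance at 1 to 2 µm/s and wait 20 to 30 minutes. Support the trunk so the balloon doesn't push the brainstem, and tag before and after each distension series, since drift can mimic a response. If breathing still moves units, ventilate with small tidal volumes.

Before ordering, stain a brain for TH and the reporter. Dim native fluorescence is common in these crosses, but developmental Cre expression can also label non-A2 cells. Then try driving units with a tungsten electrode and fibre. If that fails, inject a Cre-dependent ChR2 AAV and allow three to four weeks.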